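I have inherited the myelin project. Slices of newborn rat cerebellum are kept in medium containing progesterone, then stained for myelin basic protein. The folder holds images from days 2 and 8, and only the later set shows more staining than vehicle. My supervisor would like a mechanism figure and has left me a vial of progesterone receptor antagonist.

What catches my eye is eight days in tissue that metabolizes steroids. Cerebellum can turn progesterone into allopregnanolone, which acts on GABA-A receptors. Even if the antagonist reduced staining, I wouldn't know which steroid had been working.

My main experiment will therefore have six groups: vehicle, progesterone and equimolar allopregnanolone, each with or without finasteride to block 5α-reductase, the first converting enzyme. I'll stain early and late, because a true mediator should get ahead of its precursor. I also need mass spectrometry on slices and medium to establish that allopregnanolone appears and that finasteride lowers it.

If finasteride silences progesterone but spares allopregnanolone, conversion is required. That rescue group is essential, since sick slices would also make less myelin. I would then try a GABA-A antagonist and check that the staining reflects real sheaths.

If progesterone keeps working with conversion demonstrably shut down, its own receptor or another metabolite moves to the front. Partial loss could mean both routes contribute. The vial can stay in the freezer until I know.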